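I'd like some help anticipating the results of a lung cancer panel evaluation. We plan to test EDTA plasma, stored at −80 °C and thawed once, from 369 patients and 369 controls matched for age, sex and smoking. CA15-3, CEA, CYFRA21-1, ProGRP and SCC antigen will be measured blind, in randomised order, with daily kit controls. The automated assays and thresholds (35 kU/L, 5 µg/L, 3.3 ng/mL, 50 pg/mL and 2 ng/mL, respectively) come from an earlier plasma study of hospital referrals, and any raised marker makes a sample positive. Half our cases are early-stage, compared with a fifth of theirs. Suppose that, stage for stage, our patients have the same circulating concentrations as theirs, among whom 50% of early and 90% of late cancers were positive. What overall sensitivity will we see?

These immunoassays measure proteins shed into blood, generally in greater amounts as tumour burden grows, so sensitivity at fixed thresholds depends on stage mix. A calibration shift could move borderline samples across those thresholds, but you are using the same automated assays, also in plasma, with daily controls. One thaw from −80 °C should matter little, so the stage-specific rates should carry over.

Expect about 70% sensitivity: (0.5 × 50%) + (0.5 × 90%), or roughly 258 of 369 patients, with a 95% sampling margin of roughly four to five percentage points. The earlier study's mix gives 82%. That twelve-point drop comes from your larger share of early cancers, so report sensitivity by stage too.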